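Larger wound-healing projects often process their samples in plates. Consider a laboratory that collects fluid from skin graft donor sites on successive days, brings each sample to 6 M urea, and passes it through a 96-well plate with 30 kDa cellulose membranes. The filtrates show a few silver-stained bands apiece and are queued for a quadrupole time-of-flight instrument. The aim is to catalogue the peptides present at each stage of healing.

Add 0.05% RapiGest or 0.1% trifluoroacetic acid, as final concentrations, 30 minutes before filtering. Urea alone recovers wound peptides poorly, giving fewer bands and fewer identifications, and no spectrometer can detect material left in the filter plate. Before interpreting the existing gels, extract aliquots of one original fluid with urea alone and with urea plus each additive. A richer pattern with an additive shows that extraction was limiting. Adopt the buffer that yields the most unique peptides. The supporting evidence is limited, so make this comparison in the plates you will use.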